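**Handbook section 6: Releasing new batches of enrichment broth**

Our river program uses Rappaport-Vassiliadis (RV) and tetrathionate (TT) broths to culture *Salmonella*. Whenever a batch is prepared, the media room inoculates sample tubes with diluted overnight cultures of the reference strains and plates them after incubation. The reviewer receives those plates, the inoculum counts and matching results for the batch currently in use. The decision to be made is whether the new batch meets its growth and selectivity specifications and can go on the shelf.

Judge the batch from the broth subcultures in the usual way. With river samples, blank plates from both broths are inconclusive, because the broths can miss *Salmonella* that grows when the pre-enrichment is streaked directly on XLT-4. Stress from life in the water is the suspected reason. This check uses freshly grown reference cells known to tolerate both broths, so that concern does not apply and no bypass route is needed.

1. Work at BSL-2 and confirm that the inoculum counts fall within the range on the specification sheet. Too heavy a dose can hide an overly inhibitory batch.
2. Check that the new and current batches each received the *Salmonella* reference strain and, in separate tubes, the specified non-target strain. Running them together separates a medium fault from an inoculum fault.
3. Check that an uninoculated tube of each broth gave no growth on subculture. Contamination would make the other results unreadable.
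4. Verify that incubation times and temperatures matched the sheet, since selectivity depends on both.
5. Read the *Salmonella* subcultures for the required amount of typical growth, and the non-target subcultures for the required suppression. A useful broth must deliver both.
6. Release the batch if it meets every criterion. If it fails while the current batch passes, reject it, because a healthy reference strain should grow in properly made broth. If both fail, repeat with new cultures and plates, as the fault probably lies in something they shared.
7. Log the batch number, strains, counts and decision so that later problems can be traced.

A pass means that the broth was made correctly. It does not measure recovery of cells from river water, which is a matter for the field sample procedure.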